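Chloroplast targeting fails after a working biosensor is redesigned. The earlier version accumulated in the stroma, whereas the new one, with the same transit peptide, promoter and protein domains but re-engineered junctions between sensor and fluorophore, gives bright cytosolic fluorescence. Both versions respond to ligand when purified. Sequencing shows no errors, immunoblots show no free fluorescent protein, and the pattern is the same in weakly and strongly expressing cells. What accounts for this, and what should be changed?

Most likely, the new junctions are blocking import, so first compare their lengths with the old ones. A long flexible linker can leave a sensor in the cytosol without harming its ligand response, for reasons that are unclear. If the junctions became shorter or more rigid instead, they may make the protein fold faster or more tightly, and chloroplast precursors normally have to unfold to cross the envelope. The next possibility is that the new conformation buries the transit peptide or promotes oligomers that hide it. Your controls already argue against overloaded import and free fluorophore.

I would change the junctions first. Restore each old junction separately to find the culprit. If a linker grew, try two or three shorter lengths in parallel, working back toward the original. About 30 residues is a reasonable start for a long Gly/Ser/Ala tether, but the limit may depend on the sensor and linker sequence. Add a few flexible residues only if the junction was shortened or stiffened. Because these linkers also set the dynamic range, recheck the ligand response of every variant. If you need to keep the new junctions, leave the sensor intact and insert 20 to 40 unstructured residues after the transit peptide cleavage site, or use a longer, strong targeting sequence such as the RbcS transit peptide with the first 20 or so mature residues. This can expose the signal and give the import motor something to grip before the folded domain reaches the pore, though it may not overcome an overlong linker.

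Compare these with both parents in protoplasts or infiltrated Nicotiana benthamiana leaves after one to three days, as appropriate. Score overlap with chlorophyll, and look for the smaller, processed band on a blot beside a version lacking the transit peptide. A larger, uncleaved band would confirm that the cytosolic protein is unimported precursor.

To separate the causes, offer native and urea-denatured precursor to isolated chloroplasts, then treat with thermolysin. Rescue by denaturation shows that folding is the obstacle. If the native precursor binds but does not enter, suspect resistance to unfolding, whereas poor binding suggests masking.

If linker changes and spacers fail, reorder the domains where the design allows, or replace any superfolder fluorophore with a less stable relative. Expression from the tobacco plastid genome bypasses import altogether, but takes months, so the original sensor is the practical fallback.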